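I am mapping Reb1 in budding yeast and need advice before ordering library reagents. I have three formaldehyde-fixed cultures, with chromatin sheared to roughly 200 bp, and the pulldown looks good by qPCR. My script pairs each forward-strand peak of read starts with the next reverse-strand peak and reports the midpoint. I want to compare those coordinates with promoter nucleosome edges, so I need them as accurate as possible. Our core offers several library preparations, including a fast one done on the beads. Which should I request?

Request ligation-based libraries and skip on-bead Tn5 tagmentation. Your script needs forward 5′ ends left of Reb1 and reverse ends right of it, as sonication provides. Tagmentation can mix the strands and favor longer inserts, blurring your midpoints, and adding more Tn5 is unlikely to help much.

Elute, reverse crosslinks, purify, end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR. Keep short inserts when removing adapter dimers. Few factors have been examined, so confirm strand separation around isolated motifs in 200 bp and 2 kb windows before running your script.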